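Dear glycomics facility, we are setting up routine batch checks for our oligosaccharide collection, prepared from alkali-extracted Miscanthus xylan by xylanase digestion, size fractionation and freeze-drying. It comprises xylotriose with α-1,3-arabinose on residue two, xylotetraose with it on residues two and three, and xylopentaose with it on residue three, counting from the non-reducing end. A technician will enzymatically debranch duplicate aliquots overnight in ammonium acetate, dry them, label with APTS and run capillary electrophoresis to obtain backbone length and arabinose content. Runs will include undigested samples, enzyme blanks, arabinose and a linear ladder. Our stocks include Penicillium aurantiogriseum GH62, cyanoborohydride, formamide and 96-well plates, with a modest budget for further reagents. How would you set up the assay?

Both measurements depend on complete debranching, so I would start by asking whether every arabinose is equally accessible. GH62 cleaves this linkage, and alkali extraction should have removed obstructing esters. However, the enzyme also contacts the flanking xyloses. Your triose and pentaose leave those free, while the tetraose carries branches on consecutive residues, each of which could keep the other out of the active site. Longer digestion cannot be relied on to overcome a poor fit. A correct batch could then release almost no arabinose and be assigned the wrong backbone length.

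I would buy GH51, whose pocket-shaped site makes it a better prospect for crowded branches, and run it beside GH62 on separate overnight aliquots of about 1 nmol. Dry, label and separate them as planned. Evidence for blocking by neighbours is mixed, so check each digest against the undigested sample and ladder, using the pentaose as an activity control. Base routine results on GH51 once it demonstrably converts the tetraose to linear xylotetraose and two arabinoses.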